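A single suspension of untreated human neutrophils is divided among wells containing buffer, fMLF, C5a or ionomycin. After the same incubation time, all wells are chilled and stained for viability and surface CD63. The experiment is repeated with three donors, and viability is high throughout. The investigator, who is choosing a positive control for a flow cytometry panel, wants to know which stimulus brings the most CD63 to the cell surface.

The natural first move is to subtract the shared buffer value from each stimulated value and rank the differences. Following the signal back to its sources shows that this is correct.

Write the intensity after stimulus i as S(i) = B(i) + M(i), where B(i) is what those cells would show unstimulated and M(i) is net mobilization. Subtracting the buffer reading B gives M(i) + [B(i) − B].

The bracketed error matters when a kinase inhibitor or gene deletion changes resting CD63, and each treatment then needs its own baseline. These wells all came from one untreated suspension, so B(i) = B and the error vanishes. Thus M(i) = S(i) − B.

A further difficulty would arise in converting M into granule release. Other vesicles also deliver CD63, so ranking secretion inhibitors requires a cargo measurement such as myeloperoxidase. Choosing a staining control involves no such conversion.

Calculate S(i) − B for each donor, average across donors, and take the stimulus with the largest increase. If two are within noise of each other, either will serve.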